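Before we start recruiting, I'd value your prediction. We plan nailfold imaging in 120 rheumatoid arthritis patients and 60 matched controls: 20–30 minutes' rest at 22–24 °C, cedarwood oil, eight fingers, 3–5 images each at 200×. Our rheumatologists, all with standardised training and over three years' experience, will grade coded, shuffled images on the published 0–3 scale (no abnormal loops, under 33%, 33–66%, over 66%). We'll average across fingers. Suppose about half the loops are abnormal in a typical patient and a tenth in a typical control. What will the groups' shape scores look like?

The scale turns the fraction of abnormal loops into broad bands, and a single abnormal loop is enough to lift a score off zero. At 200× you'll see roughly ten loops per image. With half abnormal, most patient images will score 2, with some 1s and 3s balancing out. With a tenth abnormal, about a third of control images will contain none and score 0, while nearly all the rest score 1.

Could the result depend on who does the grading? Readers will disagree over borderline loops, but 50% sits in the middle of its band, and 10% is far below the 33% boundary. Your readers share their training, and coding and shuffling spread any strictness or leniency across both groups. Averaging eight fingers also smooths individual calls, so I can't see that erasing or creating a gap this large.

I'd expect patients to centre near 2 and controls around 0.7, or closer to 1 if each finger's images are graded together. The groups should separate clearly, by about a point or slightly more.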